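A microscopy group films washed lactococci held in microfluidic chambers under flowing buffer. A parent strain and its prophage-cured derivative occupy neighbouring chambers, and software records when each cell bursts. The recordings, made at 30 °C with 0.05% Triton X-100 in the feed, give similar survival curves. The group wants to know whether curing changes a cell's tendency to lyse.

Suppose cells burst at rate k, so the fraction lysed by time t is 1 − exp(−kt). Two strains then differ by exp(−k₁t) − exp(−k₂t).

This gap vanishes when the rates converge, as they can when Triton overrides a membrane difference. It also vanishes when both kt values are tiny, as in plain buffer at 30 °C. Detection therefore calls for faster lysis without detergent, which warming can supply.

Film independent cultures at 30 °C and 37 °C, each with and without Triton, and treat the detergent-free 37 °C chambers as a main comparison.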